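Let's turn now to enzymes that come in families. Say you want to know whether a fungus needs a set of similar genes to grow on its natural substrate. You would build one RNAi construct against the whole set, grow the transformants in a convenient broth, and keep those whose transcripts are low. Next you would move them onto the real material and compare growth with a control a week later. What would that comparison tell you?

That depends on which genes are silenced on that material, that week. In Botrytis cinerea, one construct silences five xylanases in tomato-extract culture but only three in tomato leaves, where two overshoot wild type. We can't assume every fungus does this, but your broth results wouldn't reveal it.

So collect RNA where and when you score growth. Measure every target individually, normalized to stable fungal reference genes, against a control grown alongside. If any escapes, don't pin poor growth on the silenced genes alone, and don't dismiss the family because growth looks normal.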